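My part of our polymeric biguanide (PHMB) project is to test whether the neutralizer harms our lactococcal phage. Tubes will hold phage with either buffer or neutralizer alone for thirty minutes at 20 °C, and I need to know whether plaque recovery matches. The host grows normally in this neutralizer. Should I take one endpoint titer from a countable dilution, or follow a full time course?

A damaged lawn would be most people's first concern, but the host tolerates the neutralizer. What makes me pause is comparing counts in which one object might contain many individuals, since regrouping alone can shift them. With staphylococcal biofilms, an enzyme that splits clusters probably raises colony numbers and can disguise killing.

PHMB can do the reverse, collecting intact phages into clumps that each make one plaque. That inflates apparent inactivation even with a validated neutralizer, which is why kill tests need comparisons across times and dilutions. But it requires phage to meet active PHMB, and there is none in any of my tubes. I'm also asking only about recovery, and claiming no kill.

The endpoint will do. I'll hold both sets for thirty minutes, mix and plate them identically, and compare titers from a countable dilution over three independent runs.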